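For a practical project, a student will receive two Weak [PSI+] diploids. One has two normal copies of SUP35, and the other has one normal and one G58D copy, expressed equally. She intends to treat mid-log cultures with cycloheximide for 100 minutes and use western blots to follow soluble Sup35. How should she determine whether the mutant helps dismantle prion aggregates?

Question 1. What must she establish before interpreting the mutant?

Answer. She needs the behaviour of the wild-type strain. At both time points, she should measure soluble Sup35 by gel entry after incubation in 2% SDS at 53°C, and total Sup35 after 100°C. In Weak [PSI+], the soluble pool falls during the chase. If her total falls too, she should look for degradation or lost sample.

Question 2. Which number should she compare, and with what?

Answer. She should calculate R = soluble after / soluble before and compare the mutant's R with the wild type's. G58D at this ratio removes the fall, so an unchanged band can represent a real effect. Requiring R to exceed 1 would overlook it.

Question 3. What connects a higher R to disassembly?

Answer. She should run a parallel chase with guanidine hydrochloride added to inhibit Hsp104, with 3 mM as a reasonable first dose. The evidence is indirect, since slower monomer capture could contribute. If the mutant's R beats the wild type's and drops with guanidine, she should count the result as supporting enhanced disassembly.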